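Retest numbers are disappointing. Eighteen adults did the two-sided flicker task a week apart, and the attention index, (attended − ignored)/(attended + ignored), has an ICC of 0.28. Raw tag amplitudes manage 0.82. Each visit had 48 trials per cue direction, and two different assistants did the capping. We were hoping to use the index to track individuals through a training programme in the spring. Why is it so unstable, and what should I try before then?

Probably the index is mostly trial noise. The ratio cancels the stable individual differences that make raw amplitudes reliable, leaving a small, noisy contrast. Correlate odd-trial and even-trial indices within each visit to check.

- If agreement is poor, add trials and pool sides and tags. Doubling trials alone would only lift 0.28 to about 0.44. Check your channels too, since attention effects can lie away from the response peak, even ipsilateral to the stimulus. Try choosing each person's from a whole-scalp cluster-based permutation test of attended versus ignored in the other participants.
- If agreement is good, suspect changes between visits. Standardise time of day, task difficulty and fixation monitoring. Capping is less likely given the 0.82, but measure cap placement.

With 18 people, your ICC is very uncertain (roughly −0.2 to 0.65), so retest the revised task on 30 or more before spring. Individual tracking needs about 0.8. Failing that, average several sessions per time point, or compare training and control groups.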